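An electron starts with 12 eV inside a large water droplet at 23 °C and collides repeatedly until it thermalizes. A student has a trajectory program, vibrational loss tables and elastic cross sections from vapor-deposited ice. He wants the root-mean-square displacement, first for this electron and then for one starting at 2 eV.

The customary choice, isotropic scattering with ice momentum-transfer values, turns electrons too slowly. Successive deflections over a long path L give ⟨r²⟩ ≈ 2Lλ_el/(1 − ⟨cos θ⟩), so weak scattering inflates displacement, notably below 20 eV. Because the deficit changes with energy, uniform rescaling fails. Hence take λ_el from liquid measurements and sample θ from the corresponding angular distributions. Evidence across laboratories is inconsistent, so check the 2 eV answer against photoinjection and the 12 eV answer against the radiolysis distance of roughly 7–8 nm.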